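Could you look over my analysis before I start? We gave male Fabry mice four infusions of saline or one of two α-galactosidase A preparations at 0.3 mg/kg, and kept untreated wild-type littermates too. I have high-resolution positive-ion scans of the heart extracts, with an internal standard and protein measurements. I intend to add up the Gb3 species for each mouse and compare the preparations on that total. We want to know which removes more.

Your total is the right endpoint. Summing causes trouble in Fabry mouse kidney, where Gb3 with extra ceramide hydroxyls survives enzyme treatment and props up the total in every group. There you would compare the non-hydroxylated species and list the others separately. Your extracts are from heart, which essentially lacks that resistant pool, so total Gb3 is free to fall with the enzyme's effect.

I would proceed as follows.

1. Extract the protonated Gb3 ions from your scans with a tolerance of about 2 ppm. Cover acyl chains from around C16 through C26, including the unsaturated ones, and inspect retention times and peak shapes.
2. Choose one species list using pools of saline and treated hearts, and apply it to every animal. Decide now how to handle peaks below the quantification limit, since well-treated hearts may contain very little.
3. Calculate each species' amount from its response relative to the internal standard, and divide by the sample's protein. Add these values to get one total per mouse, just as you proposed.
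4. Take natural logs of the totals. Find the difference between the two enzyme groups' means and its 95% confidence interval, then exponentiate all three numbers. This gives the geometric mean ratio of preparation A to preparation B. An interval wholly below one favors A, and one wholly above favors B. An interval spanning one leaves the ranking unresolved.
5. Express each treatment as 100 × treated/saline, and plot the individual animals so that readers can see both the extent of clearance and its spread.
6. Set both groups against your wild-type hearts and the assay's quantification limit. Cardiac Gb3 can be removed almost completely, so both preparations may reach baseline. If they do, repeat at a lower dose to separate them.

State your conclusion as a comparison of cardiac Gb3 clearance at this dose and schedule. Your existing scans are all you need to begin.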